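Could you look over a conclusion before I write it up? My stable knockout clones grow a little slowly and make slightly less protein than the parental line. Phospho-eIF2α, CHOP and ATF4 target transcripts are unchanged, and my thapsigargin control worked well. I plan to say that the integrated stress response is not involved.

Weak, chronic activation can escape all three markers, and thapsigargin only shows that large responses are detectable. Measure ATF4 translation instead. Transduce each line with a red fluorescent protein behind ATF4's upstream open reading frames, plus GFP on a separate, identical promoter. Run flow cytometry on four days, dividing each sample's median red/GFP by that day's vehicle-treated parental median. Conclude activation if clones reproducibly exceed 1 and both the pathway inhibitor ISRIB (500 nM, 24 hours) and gene re-expression reverse the rise. Validation is limited, so check that falling GFP isn't responsible.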